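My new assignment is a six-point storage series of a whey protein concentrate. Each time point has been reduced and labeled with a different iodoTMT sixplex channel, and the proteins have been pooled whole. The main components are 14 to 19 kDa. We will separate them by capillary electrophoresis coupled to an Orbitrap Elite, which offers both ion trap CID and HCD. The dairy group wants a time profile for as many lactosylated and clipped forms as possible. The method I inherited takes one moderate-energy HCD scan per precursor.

A time profile needs all six channels, so complete profiles are what I should count. The inherited method will probably identify many forms and quantify few. An intact protein breaks into useful sequence ions well below the energy at which it readily releases reporters. Neither electrophoresis nor a different Orbitrap removes that mismatch. Even stepping through 30/40/50% might complete only a quarter of the tagged identifications, and their profiles could look perfectly sensible.

1. I will trigger two MS2 scans on each precursor, both read in the Orbitrap. CID at 25% normalized energy will supply the sequence, and HCD at 80% will supply the reporters, with its range covering m/z 126 to 131. This is the essential change, and it is worth losing around 30% of the identifications.
2. I will isolate 2 m/z to begin with. Going wider admits more neighbors, while going much narrower sacrifices signal.
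3. I will forecast the yield as identifications × cysteine-containing fraction × reporter completeness, provisionally using 0.6 for completeness. The major whey proteins contain cysteine, but their clipped forms may not, so I must count that fraction myself.
4. I will sum reporters over scans with the same deconvolved precursor mass, within 10 ppm and 30 seconds, including scans without an identification. FLASHDeconv handles this.
5. I will accept only cysteine-containing forms with six reporters. Reporters on a cysteine-free form would warn me of co-isolation.
6. I will check compression by mixing whey labeled at known ratios into a different proteome labeled equally in every channel.

The energies and rough yields have a narrow basis, mostly bacterial proteins on a Tribrid, and may shift here. Before running the series, I will try both methods on a little of the pool, count complete profiles, and put the observed completeness into my forecast.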